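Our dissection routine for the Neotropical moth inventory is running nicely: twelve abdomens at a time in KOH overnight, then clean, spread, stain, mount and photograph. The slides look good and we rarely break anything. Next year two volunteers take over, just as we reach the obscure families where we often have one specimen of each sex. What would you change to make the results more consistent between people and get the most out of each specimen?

I'd add two photographs, one of the dry abdomen and one after KOH but before cleaning or extending. A beautiful slide can have lost scale tufts, mating plugs, spermatophores or shed male spines, so have volunteers save anything loose in a glycerol microvial and keep the pelt. In female Mimallonidae, extension can expel setae from pouches beside the ovipositor lobes. These may be the male's, so compare them with his. Photograph genitalia from below and from the side before flattening, too.

For singletons, reserve a leg for DNA and drop to batches of about four, in individually labelled tubes. Standardise on 10% KOH at room temperature, checking small abdomens after two hours, since overnight can overclear them. Leave unfamiliar structures in glycerol until you've reviewed them.

Give both volunteers an illustrated checklist showing when each step is finished, and compare their slides of ten common moths before handing over rarities.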